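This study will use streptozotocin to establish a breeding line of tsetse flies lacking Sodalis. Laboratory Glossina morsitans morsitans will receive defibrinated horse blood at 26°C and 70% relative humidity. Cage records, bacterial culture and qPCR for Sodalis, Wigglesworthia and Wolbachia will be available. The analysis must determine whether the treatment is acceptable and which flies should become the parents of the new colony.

The primary fertility outcome will be larval production through at least the second reproductive cycle. Neither normal Wigglesworthia density nor a successful first deposition will qualify a treatment as acceptable. Both are compatible with streptozotocin at 2.5–20 µg/ml, which atrophies the ovaries and limits each female to one larva at most.

1. Treated flies will receive 0.5 µg/ml in every blood meal from emergence, three days a week. This concentration preserves fecundity and yields fertile, Sodalis-free offspring. Age-matched controls will receive untreated blood.

2. Females will be mated three to four days after emergence, and dosing will continue throughout reproduction. This timetable is adopted as a workable one, without any claim that it is the best.

3. Deaths and depositions will be recorded for each group. For each cycle, larvae will be divided by surviving females and compared with the control value. Cycles will be reported separately so that early births cannot conceal a later halt.

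4. All pupae will be retained, separated by cycle, until screening shows which cohorts are clear.

5. Offspring will be tested for Sodalis by qPCR and microaerophilic culture. A cohort will count as cleared when its sampled flies are negative by both methods and untreated flies are positive. The treated mothers' status will not determine clearance.

6. Wigglesworthia and Wolbachia genome copies will each be divided by host genome copies and compared with age-matched controls. Both densities are expected to be normal. Wigglesworthia remains worth measuring because its loss also harms fertility.

7. The report will present fecundity, clearance and the densities of the remaining symbionts as separate outcomes, with none substituting for another.

The colony will be founded by intercrossing flies from cleared cohorts without further antibiotic, and it will be rechecked for Sodalis every two weeks.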